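How can a result repeat perfectly and still be doubtful? Simulations of a ring-shaped peptide can return the same wrong shape again and again. Escaping it requires neighbouring bonds to twist together, and every repeat is stopped by that barrier. A different simulation protocol can expose the trap.

Likewise, one way of sequencing the tails of messenger RNAs can find abundant uridine at the first position, where other methods find little. Nobody knows why, and extra reads inherit any bias in their library. In both cases, the repeats share the very thing that needed testing.

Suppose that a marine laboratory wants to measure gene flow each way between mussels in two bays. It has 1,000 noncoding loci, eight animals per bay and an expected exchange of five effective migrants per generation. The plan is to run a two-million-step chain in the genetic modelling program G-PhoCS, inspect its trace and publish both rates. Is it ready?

Those two million steps, like reads from one library, have a common origin. Like the peptide simulation, they may dwell on one answer among several, though the mechanism need not be the same. Thoroughly mixed populations probably preserve little record of who moved where, so either bay could wrongly emerge as the exporter.

The plan needs more. Above about one migrant per generation, G-PhoCS estimates can change size and direction between runs on identical data. That boundary is approximate, so test it for these mussels. Run at least three chains with different seeds, show each, and repeatedly analyse matched simulated data with known one-way and equal exchange. Unless the chains agree and the simulations recover the truth, publish the finding as high gene flow of unresolved direction.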